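Fluorescent cargo can drain from the Golgi in minutes even without the sorting factor AP-1. It escapes through tubules that depend on microtubules, and disrupting those exposes the delay. Timing exit alone would suggest that AP-1 does nothing.

In mouse blood stem cells, certain inhibitors of interferon signalling limit expansion in polyvinyl alcohol medium but not in albumin medium. Cytokines possibly stand in for the lost signal, though drug binding remains an alternative. Both cases warn that an unchanged total may hide compensation.

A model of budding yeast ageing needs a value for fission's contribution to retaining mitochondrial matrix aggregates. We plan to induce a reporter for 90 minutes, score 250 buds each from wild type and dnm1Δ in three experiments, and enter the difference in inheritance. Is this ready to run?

Subtraction measures a contribution only if nothing fills the gap, and otherwise understates it. Here fusion, left unopposed, forms nets that concentrate aggregates. They maintain retention as the tubules maintain export, so the model could receive zero, or a value with the wrong sign.

Revise the strains, because the deletion itself creates the nets. Make tubular dnm1Δ fzo1Δ the main comparison, deleting DNM1 first, and keep dnm1Δ as a morphology control. Add dnm1Δ mgm1Δ to examine the clustering that persists through the matrix. Measure clustering alongside inheritance, and enter the difference between dnm1Δ fzo1Δ and wild type as the contribution of fission and fusion together.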